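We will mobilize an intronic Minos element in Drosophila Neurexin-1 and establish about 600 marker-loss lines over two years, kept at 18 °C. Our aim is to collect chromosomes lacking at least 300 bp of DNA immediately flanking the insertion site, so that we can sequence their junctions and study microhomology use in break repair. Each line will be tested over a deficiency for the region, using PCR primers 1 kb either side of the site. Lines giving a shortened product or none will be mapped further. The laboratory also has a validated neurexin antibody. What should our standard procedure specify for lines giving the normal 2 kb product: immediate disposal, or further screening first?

The screen records the distance between two primer sites, whereas the target is a chromosome missing at least 300 bp beside the insertion. The disposal rule depends on whether such a chromosome could still yield a 2 kb band.

A qualifying deletion between the primers gives a product of about 1.7 kb or less, readily resolved on an ordinary gel. One that removes either primer site gives no product. Both are retained, as are lines where a large remnant of the element prevents amplification. Precise excisions and the few-base footprints typical of Minos look normal, but fall outside the stated aim.

The serious way to lose a deletion would be amplification from an intact homologue. Testing over a deficiency for the region removes that template, and choosing the correct progeny by balancer markers is routine. A deletion could also be masked by retained transposon sequence or filler DNA of nearly the same length. That is possible, but the gain must closely match a loss of hundreds of bases. Such coincidences should be rare, and sequencing hundreds of normal-sized products to find them would do little to change the picture of microhomology use. Deletion accompanied by a duplication preserving the whole amplicon should be rarer still.

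The antibody answers a different question. A qualifying intronic deletion may leave neurexin entirely normal, while loss of protein in a line with intact flanks would not supply the junction sought. Staining would therefore neither rescue nor exclude candidates usefully. Nor does keeping stocks at 18 °C justify holding them, since slower turnover still means a growing burden of transfers over two years, with no informative test pending.

Specify immediate disposal of lines giving the normal 2 kb product over the deficiency, with no further screening. I am confident that this will lose very few, if any, of the deletions you want.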